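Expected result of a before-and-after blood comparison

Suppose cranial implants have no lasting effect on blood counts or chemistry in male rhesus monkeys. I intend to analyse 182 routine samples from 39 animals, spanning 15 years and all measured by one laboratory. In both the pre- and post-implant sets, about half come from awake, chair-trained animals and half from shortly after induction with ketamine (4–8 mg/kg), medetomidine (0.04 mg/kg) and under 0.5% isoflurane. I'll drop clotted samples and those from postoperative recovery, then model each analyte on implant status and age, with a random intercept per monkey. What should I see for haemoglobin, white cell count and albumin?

Picture the blood in the minutes before the needle goes in. In an awake monkey, even a trained one, some arousal sweeps white cells off vessel walls and may squeeze red cells from the spleen. After ketamine and medetomidine, sympathetic drive falls, white cells settle back against the walls, and some red cells return to storage. A little fluid may enter the plasma and dilute albumin. Shortly after induction these changes are only partly developed, but as a rough estimate haemoglobin and albumin could be a few percent lower, with a larger and more variable fall in white cells.

To imitate an implant effect, however, that experience must be more common on one side of the comparison. Here about half of each set is anaesthetised. Even a 20% shift in white cells combined with a five-point imbalance in anaesthetic use would create only about a 1% difference. Pooling adds scatter but little bias.

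The cells also come from an older animal after implantation, and haemoglobin rises as males mature. Your age term addresses that, although it should be allowed to curve if many baselines come from juveniles. Excluding recovery samples removes the period when blood loss and acute inflammation would lower haemoglobin and albumin and raise white cells.

Under your supposition, you should see implant coefficients near zero for haemoglobin, white cell count and albumin, with confidence intervals that usually include zero and are proportionally widest for white cells. Age trends and differences between monkeys may still be evident. Adding anaesthetic status could tighten the intervals, but should barely move the implant estimates.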